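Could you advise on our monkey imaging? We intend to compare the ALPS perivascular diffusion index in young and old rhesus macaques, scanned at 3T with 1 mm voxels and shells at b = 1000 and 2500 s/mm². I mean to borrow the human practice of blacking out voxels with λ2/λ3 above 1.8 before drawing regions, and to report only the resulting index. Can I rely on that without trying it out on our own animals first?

No. What is known about that mask comes from small manual regions on one human 3T protocol, and your species and resolution are untested. You also cannot judge it by whether the index falls. In these tracts λ2/λ3, the middle eigenvalue over the smallest, is almost the same quantity as ALPS, so avoiding high ratios tends to lower the index whether it removes crossing fibres or real perivascular signal.

Ordinary placement deserves checking too. In healthy older humans it comes out some 0.1 higher than masked placement, with no useful warning from fractional anisotropy (FA). Here is how to find out what happens in your animals.

1. Fit tensors to the b = 1000 shell, with x aligned left–right, and generate colour FA maps.
2. Save a copy of each with ratios above 1.8 blacked out, using that cutoff as your starting point.
3. Conceal the animals' ages. At the level of the lateral ventricle body, draw a 2 × 2 voxel region in the blue projection fibres and another in the green association fibres on each side, making sure that each fits within its tract.
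4. Draw the regions again on the copy, this time avoiding black voxels.
5. For both sets, calculate ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).
6. Count how many blacked-out voxels fall in the ordinary regions, separately for young and old animals. An unequal shift would alter your age effect. If both counts are close to zero, use ordinary placement and stop here.
7. Otherwise, fit a multi-fibre model to a few animals of each age, making use of your b = 2500 shell. See whether left–right fibres are concentrated in the blacked-out voxels compared with the retained ones.

If you reach step 7, publish the age comparison with both indices. Lead with the masked one if the fibres are concentrated there. If they are not, lead with the ordinary one and include the masked one as a sensitivity analysis.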